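"No virus detected, so the vaccine blocked infection" can be a mistaken reading of monkey tissues collected months after exposure. Some PCR-negative animals carry T cells that recognise a viral protein the vaccine lacked, probably because infection began and was suppressed. The general difficulty is that a quiet ending can follow an active beginning.

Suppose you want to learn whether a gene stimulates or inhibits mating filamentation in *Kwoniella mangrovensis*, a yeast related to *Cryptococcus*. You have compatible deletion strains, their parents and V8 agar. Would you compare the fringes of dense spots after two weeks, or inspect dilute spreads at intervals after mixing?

The first option leaves a long gap in which a response could flare and subside.

- Exposure to virus matches mixing the partners.
- Short-lived infection matches a possible early burst of filaments.
- Negative PCR matches a meagre late fringe.
- "Never infected" matches "mates poorly, so the gene stimulates mating".

These cases share only a pattern. You have no known equivalent of immune memory to consult afterwards, so you must observe the onset.

In *Cryptococcus neoformans*, losing a repressor can bring filaments by eight hours but a thinner fringe later, for reasons still unproven. Evidence from different labs conflicts, and *Kwoniella* needs its own check. Choose the dilute spreads, at matched counts, with spots for comparison. Use a pilot to find when wild type is just starting, and score the sparse interior then and twice afterwards. Earlier, more abundant mutant filaments point to an inhibitory gene.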